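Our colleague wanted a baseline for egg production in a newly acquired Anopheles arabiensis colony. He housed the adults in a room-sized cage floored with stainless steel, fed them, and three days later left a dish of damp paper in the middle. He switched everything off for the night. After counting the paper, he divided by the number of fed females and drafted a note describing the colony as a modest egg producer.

The count shows what reached the dish, which may be much less than the colony laid. In large, dark cages, the closely related Anopheles gambiae often deposits eggs on reflective floors. His cage has those features, and he has not looked at the steel.

He should repeat the collection with the dish next to the adults' resting place and a dim lamp aimed at it from dusk to morning. The lamp should run cool, barely pick out the paper, and stay powered when the room lights go off.

This practice comes from experience with A. gambiae in a single facility, so he must validate it for his species. He can alternate lamp and no-lamp collections with comparable females, keeping the dish in the same position. Before each, he should clean marked squares of floor, then count their eggs next day and scale up by area. The share captured is dish eggs divided by the sum of dish and floor eggs. If lighting raises that share, he should adopt the faintest effective setting. His baseline should include the floor eggs either way.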